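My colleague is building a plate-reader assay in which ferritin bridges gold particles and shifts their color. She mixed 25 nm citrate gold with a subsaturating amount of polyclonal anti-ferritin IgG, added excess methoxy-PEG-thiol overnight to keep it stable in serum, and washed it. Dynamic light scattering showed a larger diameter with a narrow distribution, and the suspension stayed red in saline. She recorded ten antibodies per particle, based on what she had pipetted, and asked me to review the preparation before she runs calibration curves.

Diameter and salt stability report that gold has a coating, and PEG alone can account for both. Her particles may carry almost no IgG. A night in excess PEG-thiol followed by washing can leave adsorbed antibody undetectable, probably because thiols displace it. Giving the protein a head start and spare surface does not secure it. I recommend anchoring it through sulfur, which should preserve around half the input.

1. Couple the IgG to 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, using 2.5 linkers per antibody in HEPES-buffered saline, pH 8.6, overnight at 4 °C. This is the change that matters most.
2. Incubate the product with bare gold for two hours at 4 °C. Begin near ten IgGs per particle and titrate to avoid aggregation.
3. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation.
4. Carry unmodified IgG through in parallel. Save supernatants before and after backfilling to locate any loss.
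5. Determine the washed particle concentration at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.
6. Strip a known amount with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Plan for about 1.2 µg of linked IgG per 10¹² particles.
7. Run the supernatant on SDS-PAGE with a fluorescent stain. Include unmodified and PEGylated standards, since PEG moves the bands.
8. Calculate loading as (protein mass / protein molar mass) / moles of particles. Report an empty lane as below the limit set by the faintest visible standard.
9. Compare the ferritin response with that of PEG-only gold. Any later use on cells needs its own test, since soluble targets can flatter weak binders.

Evidence for this loss is limited and inconsistent across labs, and brief or dilute thiol exposure may behave differently. Her parallel control will show whether it happens here, and each batch needs its own count.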